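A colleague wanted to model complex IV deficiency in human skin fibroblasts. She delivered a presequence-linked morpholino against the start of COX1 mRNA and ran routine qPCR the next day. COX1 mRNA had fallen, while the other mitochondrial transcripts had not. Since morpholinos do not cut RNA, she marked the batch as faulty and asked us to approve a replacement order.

Such data can come from a working reagent. In cultured human cells, a blocking morpholino can quickly deplete COX1 mRNA, although isolated mitochondria show no such loss. Before reordering, she should label new mitochondrial proteins under emetine and test a morpholino binding about 200 nucleotides in. If only her original reagent selectively lowers COX1 synthesis and RNA, she should keep it. Impaired translation is the suspected cause, but ribosome inhibitors lower, raise or spare this mRNA in different labs. She must therefore check each target in her own fibroblasts.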